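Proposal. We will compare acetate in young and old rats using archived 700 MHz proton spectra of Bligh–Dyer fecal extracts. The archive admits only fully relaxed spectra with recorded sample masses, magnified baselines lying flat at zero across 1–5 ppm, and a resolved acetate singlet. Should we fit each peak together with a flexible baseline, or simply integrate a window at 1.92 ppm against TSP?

Review. Unequal amounts of starting material would be most readers' concern, but the recorded masses let you allow for that. I thought longer about assigning a whole window's area to one component of a crude mixture, since any other signal beneath a peak is then counted with it. Fecal extracts of this kind can have a broad background that varies between samples and inflates integrals, however sharp the lines. Where present, it calls for ultrafiltration or a subtraction tuned against filtered aliquots.

That error, however, equals the background's mean height times the window width, so it requires a raised baseline. Your archive accepts only spectra that lie flat at zero throughout the affected region. There is no extra area to mimic an age difference, and a flexible baseline would have nothing to describe. Take your second option: integrate the singlet against TSP and report acetate per gram as usual.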